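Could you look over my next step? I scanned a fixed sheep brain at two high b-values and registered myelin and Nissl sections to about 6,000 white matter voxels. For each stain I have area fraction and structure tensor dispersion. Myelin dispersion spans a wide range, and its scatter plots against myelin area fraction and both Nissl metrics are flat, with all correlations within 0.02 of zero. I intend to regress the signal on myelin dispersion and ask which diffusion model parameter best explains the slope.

Run the single regression you propose, using each shell's spherical mean and l=2 anisotropy as outcomes, with an intercept and centred myelin dispersion.

That slope misleads when dispersed regions also hold less myelin. It then inherits a small shift in the spherical mean and can look like extra-axonal space replacing axons. Your dispersion is unrelated to density and to both Nissl metrics, so a joint fit would give essentially the same slope.

Multiply the slope by dispersion's 0.1th to 99.9th percentile range to get Δy, and bootstrap voxels for its covariance C. From about 20,000 parameter sets plausible for fixed tissue, learn the mean μ and covariance Σ of each candidate's signal derivative at your intercept, moving fractions in opposing pairs. Score Δy ~ N(aμ, a²Σ + C), integrate over change sizes a of either sign, and normalise across candidates.

As usual, plot the winner's predicted pattern against the measured one, since even the best candidate can fit badly. If they agree, report that parameter.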